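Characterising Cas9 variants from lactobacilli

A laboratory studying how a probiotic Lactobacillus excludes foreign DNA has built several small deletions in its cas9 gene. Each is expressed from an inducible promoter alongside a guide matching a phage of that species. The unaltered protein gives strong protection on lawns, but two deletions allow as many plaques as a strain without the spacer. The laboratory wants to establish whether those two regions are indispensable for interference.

Equal plaque counts cannot establish this. Plaques grow through repeated infections, which probably swamp a partial defence, whereas a transformant colony depends on plasmid establishment in one cell. Transformation can therefore reveal weak activity even when the parent's effect on phage is much larger.

Prepare three compatible vectors: one empty, one with the protospacer and a functional PAM, and one differing from that target only by a known escape mutation. Induce Cas9 and its RNAs before making cells competent. Electroporate equal amounts of each plasmid into at least three independent batches of the variants, parent and no-spacer strain, and select for the incoming plasmid.

From colonies per microgram, calculate I = log10(empty/target) within each batch and subtract the no-spacer value. The parent must reject the target, and the escape plasmid should behave like empty vector throughout. Any reproducible, target-specific reduction is activity. Call activity undetectable only if the confidence interval includes zero and excludes a provisional margin of 0.5.

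The sensitivity advantage rests on limited E. coli evidence, so confirm it here with a known weakened control.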